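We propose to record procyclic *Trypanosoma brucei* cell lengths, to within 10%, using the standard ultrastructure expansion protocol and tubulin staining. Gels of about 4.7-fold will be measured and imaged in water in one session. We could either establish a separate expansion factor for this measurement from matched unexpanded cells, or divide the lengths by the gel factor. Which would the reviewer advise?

Shrinkage in mounting medium is the usual concern, but these gels stay in water. The more interesting issue is the transfer of a conversion factor from one object to another. That misleads when the two differ in the very property being converted. It does so for the spacing of this organism's corset microtubules, which reaches about 300 nm and implies sixfold expansion in a 4.7-fold gel, probably because of composition. Dividing that spacing by 4.7 overstates it by nearly 30%.

Your quantity, however, is whole-cell length, which expands about 4.5-fold under this protocol. Using 4.7 underestimates it by only about 4%, comfortably inside your tolerance. I therefore recommend the second option. Measure each gel as planned, trace the cells from end to end, and divide by that gel's factor. A separate calibration is unnecessary.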